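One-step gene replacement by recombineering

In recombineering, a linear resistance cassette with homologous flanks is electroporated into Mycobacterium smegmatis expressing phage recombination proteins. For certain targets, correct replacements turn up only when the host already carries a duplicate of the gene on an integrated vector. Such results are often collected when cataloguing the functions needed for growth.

A recombinant must form, recover from electroporation and establish itself under selection. The duplicate may assist those steps even when growth does not require it. Before listing the gene as essential, attempt to exchange the integrated vector in the replacement strain for an empty one with another marker, alongside a version containing the gene. Omit the resident vector's antibiotic and verify that candidates lack every intact copy. Ready exchange yields a living null. If only the gene-containing version succeeds, essentiality is supported, and depletion can corroborate it without another electroporation.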